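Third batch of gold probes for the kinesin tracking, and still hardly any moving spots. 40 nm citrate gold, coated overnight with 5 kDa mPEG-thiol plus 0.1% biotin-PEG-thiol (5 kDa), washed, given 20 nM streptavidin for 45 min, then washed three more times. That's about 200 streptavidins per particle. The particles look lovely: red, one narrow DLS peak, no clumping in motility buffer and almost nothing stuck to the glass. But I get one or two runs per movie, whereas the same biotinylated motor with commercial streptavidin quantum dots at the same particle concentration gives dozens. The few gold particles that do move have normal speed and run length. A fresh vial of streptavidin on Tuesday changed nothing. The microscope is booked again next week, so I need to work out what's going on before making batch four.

My best bet is that most of the gold carries no streptavidin because its biotin is scarce and buried. At 0.1%, you have only about five biotins per particle, and with both PEGs at 5 kDa, those ends can sit inside the dense brush. Binding can then be so slow that 20 nM for 45 minutes fills very few sites, even with 200 streptavidins offered per particle. Empty particles look perfect by DLS, and this fits the excellent passivation and the rare but normal runs.

Before making batch four, flow your current gold over a biotin-BSA coverslip, alongside the quantum dots and a gold sample preblocked with free biotin. If the dots bind and the gold barely does, the coating is the problem.

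The fix is to keep the 5 kDa biotin-PEG but shorten the mPEG to 2 or 3 kDa so the biotin stands clear. Make small batches at 0.1%, 1% and 5% biotin, premixing the thiols before adding gold. Once the biotin is exposed, 0.1% may well be enough. More accessible biotin makes bridging likelier, so add the gold slowly to about 500 nM streptavidin while mixing, leave for an hour, wash four or five times, and recheck DLS and coverslip binding. If the shorter mPEG won't arrive in time, try your current coating with about 2 µM streptavidin for at least an hour. If even 5% fails, replace the biotin-PEG-thiol, since oxidised stock competes poorly for the surface.

If your current gold does bind biotin-BSA readily and specifically, suspect slow coupling to the motor, whose biotin may struggle to reach streptavidin in the brush. The shorter mPEG helps here too, as does preincubating concentrated gold and motor for 30 to 60 minutes on ice. Leftover free streptavidin is less likely after three washes, but you can check by adding the last supernatant to the motor before the quantum dots. If runs drop, wash more.

For tracking, take the lowest biotin fraction that gives plenty of runs, then titrate the motor down until run lengths match the quantum dots, since unusually long runs suggest multiple motors. I'd also order commercial 40 nm streptavidin gold now as a fallback for next week, and block with about 1 mg/mL casein if it sticks.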